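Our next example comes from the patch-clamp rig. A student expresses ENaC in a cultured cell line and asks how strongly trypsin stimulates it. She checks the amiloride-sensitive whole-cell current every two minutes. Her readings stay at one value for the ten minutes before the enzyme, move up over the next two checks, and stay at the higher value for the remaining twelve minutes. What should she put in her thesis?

Ordinarily, you divide the plateau by the baseline, which misleads you if the baseline drifts or the response fades. In freshly dissected collecting ducts, both occur, so you need a fixed early reading and a correction from mock-treated cells. But look at her readings. They were constant before trypsin and constant after the rise, so the moment she chooses makes no difference. She should simply average each steady stretch, divide the later average by the earlier one for each cell, and report those ratios together with the absolute currents.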